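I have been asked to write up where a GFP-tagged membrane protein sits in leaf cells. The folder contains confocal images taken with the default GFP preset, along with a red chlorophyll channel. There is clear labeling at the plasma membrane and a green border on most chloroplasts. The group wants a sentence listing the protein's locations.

Before listing the envelope, I need to know that the border is GFP. Chloroplast autofluorescence can make that very shape at default settings, despite chlorophyll's red peak. I'll image untagged cells identically, then compare green-channel lifetimes at the border, the plasma membrane and the chloroplast interior. GFP should be around 2–3 ns, with background usually shorter. Spectral unmixing against GFP and unlabeled chloroplasts is my fallback. Unless the border carries GFP's signature, my sentence will name the plasma membrane and call the rest possible autofluorescence.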